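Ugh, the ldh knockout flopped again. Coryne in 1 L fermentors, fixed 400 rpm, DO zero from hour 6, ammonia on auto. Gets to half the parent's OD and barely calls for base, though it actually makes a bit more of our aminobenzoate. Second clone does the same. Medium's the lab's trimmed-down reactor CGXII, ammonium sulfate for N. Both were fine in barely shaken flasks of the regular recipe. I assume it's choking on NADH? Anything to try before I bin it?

Don't bin it yet. Before blaming NADH, see whether the trimming removed urea, since the knockout coped in barely shaken flasks. Regular CGXII has 20 g/L ammonium sulfate plus 5 g/L urea, and putting the urea back can bring an ldh knockout's growth close to the parent's. Why isn't settled. With ammonia on auto, your base is also a nitrogen feed: the parent makes lactate and gets topped up, while the knockout gets very little. Urea also releases CO2, which sparging strips out and the mutant needs to reoxidise NADH through succinate.

Next, run both strains with and without 5 g/L filter-sterilised urea, in duplicate at the same stirring, airflow and volume. If you only get one run, give the knockout urea. Have acid ready for an early pH rise.

Measure ammonium in a supernatant from when growth slowed, since low base demand could also just reflect slow growth. Cells are roughly 12% nitrogen, so each g/L of ammonium sulfate covers at most about 1.7 g/L dry weight, and your product takes some too. A few mM or less with glucose remaining points to starvation. Tens of mM rules that out, but urea may still help. You can also split some slowed culture into buffered flasks with and without an extra 5 g/L ammonium sulfate. If nitrogen is short, restore the full recipe's amount and feed to keep ammonium above about 50 mM. Using KOH for both strains equalises their nitrogen supply.

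If urea doesn't help, redox is next, as the reactor may be more oxygen-starved per cell than your flasks were. Try 20 to 50 mM bicarbonate, and separately raise the stirring to 600 rpm or so. A prompt response to stirring, with pyruvate in the earlier supernatants, would support your idea. Also check that biotin, trace metals and protocatechuate survived the trimming, and restore them if not. Failing that, grow it at 30% DO to your target OD and only then cut the oxygen.

Track aminobenzoate throughout, because more product from half the cells could make this your best strain, though restoring growth will probably shrink its per-cell advantage. Recheck succinate and acetate, which may rise, then compare it with the parent in fed-batch in the same medium on titre, yield and volumetric productivity.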